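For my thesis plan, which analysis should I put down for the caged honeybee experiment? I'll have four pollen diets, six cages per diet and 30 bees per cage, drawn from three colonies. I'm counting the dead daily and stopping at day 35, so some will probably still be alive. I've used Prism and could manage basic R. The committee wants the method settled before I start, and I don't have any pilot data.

Put down a mixed-effects Cox proportional hazards model, with diet and colony as fixed effects and cage as a random effect. It handles bees still alive at day 35 and recognises that cagemates aren't independent, so your replication is six cages per diet. Prism's log-rank test would treat all 720 bees as independent and overstate your evidence.

For the plan, you could write: "Survival will be displayed using Kaplan-Meier curves and analysed by mixed-effects Cox regression, with diet and colony as fixed effects and a random intercept for cage. Survivors will be right-censored at day 35. Diet will be assessed by likelihood ratio test, followed by Tukey-adjusted pairwise comparisons, reported as hazard ratios with 95% confidence intervals."

A few details are worth settling now:

- Fill each cage with newly emerged bees from one colony, giving two cages per colony per diet, and randomise incubator positions. Colony is fixed because three is too few to estimate a variance well.
- Keep one row per bee, with a unique cage ID, colony, diet, day and status (1 for dead, 0 for censored). Censor escapes and handling deaths when they occur.
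- Using R's coxme package, fit coxme(Surv(day, status) ~ diet + colony + (1 | cage), data = bees), then use emmeans for the comparisons.
- Check proportional hazards with cox.zph on the corresponding ordinary Cox model. If that assumption clearly fails, calculate each cage's restricted mean survival to day 35 and analyse those 24 values by ANOVA with diet and colony.
- Without pilot data, state a detectable effect. Six cages per diet gives about 80% power for a difference of 1.8 between-cage standard deviations before multiplicity adjustment. If cage means have a standard deviation of two days, that is about 3.6 days.

Weigh the pollen consumed per cage too, with a bee-free evaporation control, so you can distinguish a poor diet from one they simply won't eat.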